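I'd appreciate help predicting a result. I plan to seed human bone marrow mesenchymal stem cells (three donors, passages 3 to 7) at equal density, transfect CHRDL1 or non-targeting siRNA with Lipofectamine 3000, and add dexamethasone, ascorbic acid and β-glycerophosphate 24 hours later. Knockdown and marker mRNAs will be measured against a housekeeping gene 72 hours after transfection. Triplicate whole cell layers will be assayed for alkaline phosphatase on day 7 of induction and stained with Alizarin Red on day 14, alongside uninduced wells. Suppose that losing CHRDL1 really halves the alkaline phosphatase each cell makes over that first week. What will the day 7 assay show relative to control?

Your assay reads enzyme per cell multiplied by cell number, so the main question is whether the two sets of wells finish with similar numbers of cells. Seeding density, lipid exposure, siRNA load and induction medium are matched, so general transfection toxicity should cancel. A growth effect specific to CHRDL1 or its siRNA would not, and housekeeping normalisation of the mRNAs wouldn't reveal it.

It would have to be large, though. Hiding the halving would take twice as many knockdown cells, whereas a 20% difference either way would only move the result to 40 or 60% of control. These cells divide slowly and approach confluence during induction, which tends to narrow such differences, and nothing here suggests a major growth effect.

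The knockdown may also fade during the week, but your assumed halving already covers that period. Fading matters more for the day 14 Alizarin Red result.

You should see roughly half the control alkaline phosphatase activity on day 7, provided the reaction is read in its linear range. Compare each donor with its own control, since absolute activities will vary. Measuring DNA in the same lysate would confirm that the difference is per cell, but I wouldn't expect it to change the result.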